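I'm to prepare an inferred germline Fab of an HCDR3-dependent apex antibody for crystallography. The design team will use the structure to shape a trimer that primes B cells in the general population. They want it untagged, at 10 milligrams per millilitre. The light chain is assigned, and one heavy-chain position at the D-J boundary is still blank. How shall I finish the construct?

So one structure will represent something that everybody makes differently. A design fitted closely to a single chance variant can come to depend on its quirks.

I could fill the blank by alignment, but that only estimates what happened in the original donor. Keeping the mature residue might offer the designers a helpful contact that most recipients' precursors lack. Their trimer could then suit my Fab and little else.

I need the residue that people most often make there, which could be neither the mature nor the D-encoded one. I'll revert the templated positions and search deep heavy-chain repertoires from several unexposed donors, matching from the D motif to the end of HCDR3, with spacing intact and my blank as a wildcard. Each clonotype gets one vote per donor. I'll check that no single donor decides the outcome, then order the gene with the winner.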